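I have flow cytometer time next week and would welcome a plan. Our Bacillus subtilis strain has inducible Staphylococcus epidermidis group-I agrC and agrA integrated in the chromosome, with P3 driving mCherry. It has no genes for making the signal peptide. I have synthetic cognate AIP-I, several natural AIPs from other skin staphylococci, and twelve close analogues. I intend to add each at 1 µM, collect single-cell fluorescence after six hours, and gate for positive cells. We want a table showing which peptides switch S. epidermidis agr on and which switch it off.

The most important change is to add a second tube for every peptide, containing cognate AIP-I as well. In B. subtilis, some native inhibitors turn the receptor partly on when given alone, so your gate could count them as activators. Natural AIPs and close analogues are the likeliest to do this, and reading single cells does not remove the problem.

1. Pilot your strain and timing, since the limited evidence comes from plasmid reporters read at 24 hours. Use median single-cell fluorescence minus that of reporter-free cells as F. Compare uninduced cells, induced cells with vehicle, and induced cells with saturating AIP-I.

2. Inspect the window. It can be tens of fold, but basal AgrA activity can reduce it to about twofold in reporters of this kind. If vehicle cells are bright, run an AgrA-only strain and titrate the inducer, then recheck growth and inhibition.

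3. Run several established inhibitors alone, including noncognate natural AIPs. They show how bright an inhibitor can look in your strain. For scale, S. aureus AIP-III can give about 70% of full activation on S. aureus AgrC-I in this host.

4. Run each candidate alone and compute (F_candidate − F_vehicle)/(F_AIP-I − F_vehicle). Retain values below zero. Use this in preference to percent positive, which can hide partial responses.

5. Run all candidates at 1 µM against 200 nM AIP-I, alongside 200 nM AIP-I alone, adjusting the doses if your pilot requires it. A peptide that brightens cells alone but dims them here is a partial agonist and a possible native inhibitor.

6. Obtain dose–response curves before ranking, because 1 µM can make unequal agonists look alike.

7. Verify the calls you care about in an S. epidermidis reporter. Bacillus carrying the complete operon can also miss native inhibition.

Give your table separate columns for the peptide alone, competition and native confirmation.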